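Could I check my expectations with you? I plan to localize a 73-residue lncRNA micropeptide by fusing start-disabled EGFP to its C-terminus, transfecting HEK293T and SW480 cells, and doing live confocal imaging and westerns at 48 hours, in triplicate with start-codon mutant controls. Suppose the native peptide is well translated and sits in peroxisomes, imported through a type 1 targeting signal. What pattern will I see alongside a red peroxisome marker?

Imagine that the fusion runs at the expected 35 kDa or so, the start-codon mutant is dark, and both cell lines agree, yet the localization is wrong. Those checks establish that translation begins at your micropeptide's start codon. None shows that its targeting signal still works.

A type 1 peroxisomal signal is a tripeptide, such as SKL, at the extreme C-terminus. The receptor PEX5 binds it together with the free terminal carboxylate. Fusing EGFP after it makes the signal internal, and the protein now ends in EGFP's own LYK, which does not direct import. Loss of recognition is therefore the expected outcome, and a linker or smaller C-terminal tag would not rescue it. Import could persist through a second signal or by riding on an imported partner, but nothing you describe suggests either.

EGFP is also about three times the size of your peptide, so it could change its stability or distribution. Size alone is unlikely to prevent import, however, because peroxisomes accept folded proteins, and EGFP ending in SKL is a standard marker. Stabilization could exaggerate abundance, but the tag's position is what decides the pattern here.

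You will most likely see diffuse green fluorescence throughout the cytosol and nucleus, since the fusion is small enough to pass through nuclear pores, with no enrichment in the red puncta. That would resemble free EGFP and wrongly suggest that the peptide is not peroxisomal. Put EGFP at the N-terminus instead, restoring its start codon and retaining the peptide's native C-terminus and stop codon. That version should give green puncta overlapping the red marker, while deleting the last three residues should make it diffuse. Keep expression modest to avoid saturating import, and use your original construct as evidence of translation only.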